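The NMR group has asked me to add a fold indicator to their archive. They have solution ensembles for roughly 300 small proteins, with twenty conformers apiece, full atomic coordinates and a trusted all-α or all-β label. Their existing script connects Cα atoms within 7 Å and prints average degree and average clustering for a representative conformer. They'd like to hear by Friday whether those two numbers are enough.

It's tempting to run the script and answer from its output, but that would only tell me about 7 Å. At that reach both folds make plenty of triangles, so I'd expect overlap. I might then blame the averages for ignoring sequence separation, when the distance is the main culprit. Nearer 5.5 Å, helices should keep their short-range triangles while sheets lose most of theirs. By 5.0 Å the graph is almost a bare chain, and the classes can even trade places. So the distance has to become a variable.

1. I'll take one representative conformer per protein and reserve entire families for testing. Twenty conformers don't count as twenty proteins.
2. I'll generate unweighted graphs every 0.1 Å from 5.0 to 6.0 Å, then every 0.5 Å to 8.5 Å, leaving sequential neighbours connected.
3. Each graph gives k, twice the links divided by the residues, and C, the mean of 2t/[d(d−1)]. Here d is a residue's degree and t is the number of links among its neighbours. I'll score residues with fewer than two neighbours as zero.
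4. I'll fit a logistic model on k and C at each distance and pick the winner within the training set.
5. I'll report each class's accuracy on the reserved families and the width of the useful interval.

The geometry should carry over to solution structures, but the evidence comes from high-resolution, ligand-free crystals. Repeating the calculation on other conformers will show whether the calls are stable.

If they aren't, I'll try chemical links, which are less sensitive to the cutoff: chain neighbours, donor–acceptor pairs within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. I'd tune the hydrogen-bond distance first. Either way, I must warn the group that the indicator can't identify mixed folds.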